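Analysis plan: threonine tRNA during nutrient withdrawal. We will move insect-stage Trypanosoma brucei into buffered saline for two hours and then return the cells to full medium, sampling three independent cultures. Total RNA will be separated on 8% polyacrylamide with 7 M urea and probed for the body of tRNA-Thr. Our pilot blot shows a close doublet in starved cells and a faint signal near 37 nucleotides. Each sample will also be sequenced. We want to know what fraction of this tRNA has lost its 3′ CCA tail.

Band identities will be settled before any fraction is calculated. In this system, tailless tRNA-Thr runs slightly above intact tRNA despite being three nucleotides shorter, so assigning bands by length would turn a true fraction f into 1 − f. The cause is unknown, although folding that survives in urea may contribute. Our working assignment is therefore that the upper band is trimmed, and we will test it as follows.

1. We will run fed, starved and refed RNA in adjacent lanes. The trimmed band should appear with starvation and fade rapidly on refeeding.
2. As the most direct test, we will deacylate the RNA and ligate an adapter using a splint that requires the complete tail. Only intact tRNA should shift, so we expect the lower band to be depleted and the upper band to remain. Fed RNA will show whether ligation is efficient.
3. We will count reads with complete, partial and missing tails, adding the tail to our references because the genome does not encode it. Tailless reads should rise with the upper band. Library bias prevents an exact match to band intensities.
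4. We will exclude charging by checking that the upper band survives mild alkali, and exclude a precursor by checking that it binds neither leader nor trailer probes.
5. We will run matched transcripts with and without the tail. They lack native modifications, so they will count only as supporting evidence.

We will accept the assignment only if the end test, sequencing and time course agree. Otherwise, we will report the bands as unassigned.

For each accepted lane, we will use unsaturated, background-subtracted signals to calculate trimmed fraction = trimmed / (trimmed + intact). Any 3′ half at about 37 nucleotides will be excluded. For other tRNAs, we will establish the band order separately.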